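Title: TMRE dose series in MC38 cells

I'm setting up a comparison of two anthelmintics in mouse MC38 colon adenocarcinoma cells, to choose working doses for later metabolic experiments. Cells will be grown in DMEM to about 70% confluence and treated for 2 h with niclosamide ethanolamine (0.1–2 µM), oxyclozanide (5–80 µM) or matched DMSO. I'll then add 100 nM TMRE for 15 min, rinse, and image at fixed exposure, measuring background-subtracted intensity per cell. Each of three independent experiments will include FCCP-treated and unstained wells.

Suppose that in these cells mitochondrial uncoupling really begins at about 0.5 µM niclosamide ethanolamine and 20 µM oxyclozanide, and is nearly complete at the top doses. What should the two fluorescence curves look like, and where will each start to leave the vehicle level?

TMRE accumulates in polarized mitochondria, so both curves should start at the vehicle level and fall roughly sigmoidally against log dose, approaching the FCCP level at the top.

The dye also responds to plasma membrane potential, so could depolarization there mimic the onset of uncoupling? To shift the apparent threshold, it would have to be substantial at doses that leave mitochondria untouched. That is unlikely for these protonophores. The inner mitochondrial membrane's potential rests on proton pumping and is very sensitive to a proton leak, whereas the plasma membrane's rests mainly on potassium conductance and generally takes more protonophore to disturb. Any contribution at higher doses would only deepen a fall already under way.

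Expect the curves to track the real uncoupling. Niclosamide ethanolamine should leave the vehicle level at about 0.5 µM and be near the FCCP floor by 2 µM. Oxyclozanide should leave it at about 20 µM and be near that floor by 80 µM, placing its curve roughly 40-fold to the right.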